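Inside one mouse, normal B cells can divide more slowly when their neighbours are stronger, mutant competitors, possibly because they lose help from T cells. An immunologist who uses those normal cells as a yardstick will overestimate how much the mutants have sped up.

Chemists meet a related difficulty when they tether particles to a vibrating crystal and divide its energy loss by its frequency shift. As particles accumulate, the frequency shift grows proportionally faster, so the ratio falls although the particles are the same. The mechanisms are unrelated, but in each case the surroundings alter the yardstick, and the specimen gets the credit.

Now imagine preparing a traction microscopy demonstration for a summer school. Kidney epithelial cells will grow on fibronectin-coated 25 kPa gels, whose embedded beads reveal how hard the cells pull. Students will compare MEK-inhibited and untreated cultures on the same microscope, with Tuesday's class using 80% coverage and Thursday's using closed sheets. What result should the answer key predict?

The untreated cells are this exercise's yardstick, and, like the crystal's signals, they will be read at different coverages. Analogy can't say how they will respond. It happens that their traction can shrink to about a third as the sheet closes, while inhibited cells hold an intermediate level. Nobody knows why, and the evidence comes from a single line. Tuesday's students could decide that the drug relaxes cells, and Thursday's that it tenses them, from identical treated readings.

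The key should therefore allow for a reversal, even though each class has matched its cultures. Rehearse with treated and untreated cells at both coverages, varying seeding so that culture age and drug exposure are equal. Then give each class all four conditions, and have them plot absolute traction to discover which group moves.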